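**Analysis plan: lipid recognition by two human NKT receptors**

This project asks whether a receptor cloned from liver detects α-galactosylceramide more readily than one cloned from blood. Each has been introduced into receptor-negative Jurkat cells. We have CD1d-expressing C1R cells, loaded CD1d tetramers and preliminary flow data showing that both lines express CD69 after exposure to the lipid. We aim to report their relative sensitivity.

CD69 accumulates and then levels off, so differences between receptors are clearest while the response is still developing. The customary overnight incubation allows a weaker receptor to close the distance and can mask a sensitivity gap of about tenfold. Our primary endpoint will therefore be CD69 at about 4 hours.

1. **We will confirm the timing.** The evidence for 4 hours is limited and may not transfer to CD1d. We will pilot 2, 4, 6 and 20 hours, then fix a harvest time at which the stronger line exceeds background and is still increasing.
2. **We will check the lines.** Surface CD3 and tetramer binding relative to CD3 must be comparable.
3. **We will titrate the lipid.** Presenting cells will be loaded beforehand with serial dilutions. Triplicate wells will receive 50,000 presenting cells and 100,000 Jurkat cells, with timing counted from mixing.
4. **We will harvest controls simultaneously.** These comprise vehicle-treated presenting cells, receptor-negative Jurkat cells and each line on plate-bound anti-CD3. Leaving anti-CD3 wells overnight could disguise a slow line.
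5. **We will measure the responders alone.** After staining for viability, CD3, CD20 and CD69, we will remove dead and CD20-positive events and record CD69 fluorescence intensity and percentage positive.
6. **We will calculate relative sensitivity.** At a response level on the rising part of both dose curves, the gap equals the weaker receptor's dose divided by the stronger receptor's dose.
7. **We will apply set rules of interpretation.** A gap will be attributed to the receptors only if anti-CD3 responses match. Overlapping curves will prompt earlier sampling or a CD3ζ phosphorylation assay before any claim of equivalence.

A secondary plate at 20 hours will show whether the weaker line eventually catches up. Agreement on that plate will not overturn an early difference. Conclusions will apply to these two receptors in Jurkat cells, since primary NKT cells would need their own time course.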